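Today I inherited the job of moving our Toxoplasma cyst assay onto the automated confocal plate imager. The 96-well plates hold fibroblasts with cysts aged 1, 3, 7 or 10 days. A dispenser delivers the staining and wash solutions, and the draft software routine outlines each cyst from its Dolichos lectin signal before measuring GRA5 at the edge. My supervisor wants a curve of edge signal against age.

Most people would load one saponin buffer for the whole plate. That could manufacture a falling curve, because even 0.01%, present throughout, can pull GRA5 off older cysts. I will program a single 10-minute exposure to 0.01% saponin, flush the lines, and dispense only detergent-free solutions afterward.

Those wells will lack lectin outlines at days 1 and 3, so detection must use transmitted light and a bradyzoite marker. Every age also gets neighboring wells with continuous saponin or 0.2% Triton X-100, to show young walls and expose extraction.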